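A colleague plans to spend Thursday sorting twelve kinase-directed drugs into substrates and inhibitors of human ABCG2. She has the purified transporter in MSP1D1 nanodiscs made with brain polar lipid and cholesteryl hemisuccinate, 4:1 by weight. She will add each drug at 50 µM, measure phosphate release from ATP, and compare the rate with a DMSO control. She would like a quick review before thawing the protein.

Most people would start by calling every drug that slows hydrolysis an inhibitor. That rule mislabels topotecan, which ABCG2 transports: at 50 µM it slows hydrolysis in these discs, yet speeds it in liposomes. Her drugs might do likewise.

She should retest each rate-lowering drug in ABCG2 liposomes against drug-free liposomes, then measure that drug's own uptake with and without ATP. ATP-dependent uptake shows transport, though its absence alone cannot exclude it. Thursday's run can go ahead, with inhibitor labels withheld until both follow-ups are done.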